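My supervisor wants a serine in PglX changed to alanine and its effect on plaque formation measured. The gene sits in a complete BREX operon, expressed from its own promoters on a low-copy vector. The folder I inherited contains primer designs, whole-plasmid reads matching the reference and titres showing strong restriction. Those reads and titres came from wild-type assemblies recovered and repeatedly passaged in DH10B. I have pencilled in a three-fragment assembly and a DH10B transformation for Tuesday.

Every plasmid I sequence comes from a cell that managed to grow into a colony. When an expressed defence operon harms its host, that requirement can favour broken copies, and a harmless substitution can then appear to abolish protection. That is the reason to avoid an untested cloning strain and transform directly into one known to maintain the active system.

Here the folder settles the matter. This same operon, on this same vector, was recovered in DH10B, kept its sequence through passage and still restricted phage. DH10B is therefore already a suitable host, and I have no reason to look for another or compare a panel of strains.

Tuesday's plan stands. I will assemble the verified mutant gene with the two remaining fragments, transform DH10B and send a few colonies for routine whole-plasmid sequencing. A correct clone will go into plaque assays with wild type, empty vector and a pglX deletion, in three biological replicates. Dividing the empty-vector titre by each test titre will give me the fold protection.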